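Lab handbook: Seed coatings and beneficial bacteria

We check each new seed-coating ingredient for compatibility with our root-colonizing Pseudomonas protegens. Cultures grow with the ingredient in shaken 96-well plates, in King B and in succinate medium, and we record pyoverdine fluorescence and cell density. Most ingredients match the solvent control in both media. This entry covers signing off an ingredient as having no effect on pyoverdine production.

1. Retest apparent negatives in Erlenmeyer flasks, using 5 mL of a screening medium per 50 mL flask at 180 rpm. Oxygen-limited wells may suppress control production in both media, hiding even large reductions.
2. Run matched plates alongside, with solvent controls and three biological replicates per format, to isolate the vessel's contribution.
3. Divide treated by control fluorescence within each format, after blank and density corrections, because baselines can differ.
4. Sign off, naming the conditions, only if both confidence intervals exclude meaningful change. Evidence for masking is thin across species, so check directly.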